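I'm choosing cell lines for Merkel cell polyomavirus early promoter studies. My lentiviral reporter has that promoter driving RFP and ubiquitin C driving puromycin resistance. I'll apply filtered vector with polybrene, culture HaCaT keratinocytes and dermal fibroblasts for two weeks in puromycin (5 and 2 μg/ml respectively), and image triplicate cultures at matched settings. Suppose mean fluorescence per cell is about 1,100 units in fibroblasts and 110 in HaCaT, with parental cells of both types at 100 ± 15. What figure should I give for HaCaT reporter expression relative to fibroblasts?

A HaCaT cell in this experiment first meets vector and polybrene, and either acquires an integrated reporter or does not. If delivery failed, it would stay dark regardless of promoter activity. However, it then spends two weeks in 5 μg/ml puromycin, which ordinarily kills unprotected HaCaT cells within days. A cell still growing at imaging is therefore almost certainly expressing resistance from the vector. Poor delivery would reduce the number of survivors, but explaining this result would require roughly nine in ten or more to lack the reporter, which is implausible after that selection.

The survivor has also had ample time to make and mature RFP, and its resistance shows that the integration site permits transcription. It may carry fewer copies than a fibroblast, and faster division may dilute its RFP more. Those differences could plausibly contribute a few-fold, but are unlikely to explain a gap of the size seen here. The higher puromycin dose would, if anything, favour HaCaT cells with more copies or more active sites.

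At imaging, each cell contributes autofluorescence and camera background as well as RFP. The parental cells put that contribution at 100 units, so the raw ratio of 10% mostly reflects background. Subtracting it leaves about 1,000 units in fibroblasts and 10 in HaCaT, and those 10 units lie within the parental variation of 15.

HaCaT expression should be reported as not detectably above background, with a nominal value of about 1% of the fibroblast level. Taking twice the parental spread as a rough detection limit puts it below about 3%, so the data do not establish an exact hundredfold difference or complete silence. Fibroblasts are the appropriate choice for studying this promoter in an active state.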